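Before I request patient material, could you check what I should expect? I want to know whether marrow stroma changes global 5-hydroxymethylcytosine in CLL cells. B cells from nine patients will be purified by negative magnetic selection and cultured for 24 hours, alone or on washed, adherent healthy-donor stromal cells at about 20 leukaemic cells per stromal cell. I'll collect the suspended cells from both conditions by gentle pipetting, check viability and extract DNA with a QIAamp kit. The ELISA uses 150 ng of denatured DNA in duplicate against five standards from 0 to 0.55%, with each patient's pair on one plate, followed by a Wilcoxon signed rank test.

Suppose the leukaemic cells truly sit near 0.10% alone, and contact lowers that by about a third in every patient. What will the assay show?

I'll follow the DNA from the well, where the first thing that could join it is stromal DNA. At 20 to 1, even complete detachment would contribute only about 5%, and the stroma would need roughly 0.7% 5hmC to erase a fall from 0.10% to 0.067%. That is brain-like, and implausible for cultured stroma. Gentle pipetting should bring over perhaps a tenth of the layer or less, shifting the reading by roughly 0.001 percentage points at most.

What stays behind? Some leukaemic cells will stick to or crawl beneath the stroma. I'd lose the effect only if it were largely confined to those cells, but CLL cells settle onto the layer, attach and detach over 24 hours, so the harvest should be well exposed.

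Next, 5hmC survives column extraction and denaturation, and both arms get the same handling. Co-purified RNA could inflate an absorbance reading, so I'd measure the 150 ng with a DNA-specific dye. On the plate, 0.10% and 0.067% lie in the lower part of the curve but should be above background. A 33% difference comfortably exceeds duplicate scatter of roughly 10 to 15%, and sharing a plate removes most calibration error from each pair.

I expect readings near 0.10% alone and 0.07% after co-culture, with all or nearly all nine pairs falling. The signed rank test should detect that, giving a two-sided p of about 0.004 if all nine agree. I'd request the material.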